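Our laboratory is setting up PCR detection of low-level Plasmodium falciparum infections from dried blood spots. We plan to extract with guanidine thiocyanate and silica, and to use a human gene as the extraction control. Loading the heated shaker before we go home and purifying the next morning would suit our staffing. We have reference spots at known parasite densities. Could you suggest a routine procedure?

Move lysis into the working day. An overnight incubation at 65 °C can erase a weak parasite signal while strengthening the human one, so your proposed control would pass a failed extraction.

1. Make 3 M guanidine thiocyanate with 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Keep the alcohol, and do not substitute guanidine hydrochloride.
2. Shake at 65 °C for one hour for short qPCR targets, or two hours for the roughly 2 kb kelch13 amplicon.
3. Bind to silica, wash and elute without pausing. When time is short, keep the spots dry until the following day.
4. Extract a blank and a low-density reference spot with each batch. If the reference fails, repeat the batch however strong the human signal is.

This guidance rests on cultured parasites in one laboratory, and the point at which loss begins is uncertain. Validate it on your field material. Assess any modification against the short incubation with three or more weak positives in duplicate, and let the parasite Ct decide.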